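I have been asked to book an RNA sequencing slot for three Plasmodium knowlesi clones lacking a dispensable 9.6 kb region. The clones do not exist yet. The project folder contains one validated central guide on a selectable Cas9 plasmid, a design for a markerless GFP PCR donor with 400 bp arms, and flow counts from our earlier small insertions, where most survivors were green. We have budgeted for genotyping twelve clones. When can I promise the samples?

The date depends on finding three deletions among twelve clones. Those old counts came from arms beside the cut, whereas mine will each be 4.8 kb away. With 400 bp arms I should expect only about one survivor in seven to be edited, so I would probably fall short and miss the slot.

Do I need another guide? Probably not. This parasite lacks canonical end joining, and cut cells that fail to use the donor mostly die, which likely explains why distant arms still work. Extending both arms to at least 800 bp should bring me to roughly half, or six clones in twelve. I will order those primers today.

I will allow two to three weeks to reach 1% parasitaemia, plus time for cloning and expansion. The expected fraction is thinly supported, and a growth defect would lower it, so I will confirm the booking only after counting green parasites in the recovered culture. Each sequenced clone must show both junctions and no internal sequence, since lingering wild type would supply the very transcripts we meant to remove.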